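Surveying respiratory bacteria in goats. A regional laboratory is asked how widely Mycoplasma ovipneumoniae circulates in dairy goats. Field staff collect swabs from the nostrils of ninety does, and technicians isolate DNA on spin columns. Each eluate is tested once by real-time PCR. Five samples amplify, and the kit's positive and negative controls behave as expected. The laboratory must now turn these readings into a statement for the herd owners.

Reporting that only five goats are infected could greatly understate the problem. Nasal eluates may retain enough inhibitory material to prevent amplification, and controls in separate wells cannot reveal this.

The remedy is to assay every eluate in parallel with a tenfold dilution, accepting a specific product from either. In an uninhibited sample, Cq rises by about 3.3 on dilution. A distinctly smaller rise, or a fall, indicates inhibition. The most affected samples amplify only when diluted, so retesting just the five positives would overlook them. The working dilution is chosen by comparing the numbers detected exclusively at each concentration.

In sheep, dilution can uncover severalfold more positives. The evidence is modest, and other hosts or assays may behave differently. If the goat samples show the normal rise and no new positives, undiluted template is preferable.

Sampling site also matters. Diluted nasal extracts may still miss most carriers, so nasopharyngeal swabs, which tend to be cleaner and hold more target, should be sought. Owners should be told that a negative nasal result does not exclude carriage.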